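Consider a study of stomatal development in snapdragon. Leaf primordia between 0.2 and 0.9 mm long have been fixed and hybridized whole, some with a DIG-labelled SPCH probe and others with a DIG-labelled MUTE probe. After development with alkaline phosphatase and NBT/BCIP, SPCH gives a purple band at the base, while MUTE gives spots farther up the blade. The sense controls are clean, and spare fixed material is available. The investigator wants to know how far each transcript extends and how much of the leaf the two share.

The upper limit of SPCH is here being read from a lack of purple. NBT/BCIP shows a strong basal zone well, but it can miss isolated expressing cells beyond it, probably because it is less sensitive. Those cells set the boundary, so losing them shortens the domain and understates its overlap with MUTE. Map both genes with tyramide-amplified fluorescence, even if they remain on separate specimens.

1. Hybridize spare primordia with the DIG probes, including sense controls, and complete the stringency washes.
2. Quench endogenous peroxidase with hydrogen peroxide, then block.
3. Apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, washing after each.
4. Develop with Alexa Fluor 488 tyramide. Begin with the kit's conditions and adjust antibodies and timing to keep sense controls blank.
5. Incubate for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v).
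6. Mount in ClearSee and take confocal stacks along the entire primordium, acquiring channels sequentially.
7. Score clustered granular dots inside cell outlines, confirming in orthogonal views that they are epidermal.
8. Divide each positive cell's distance from the base by primordium length, and plot this against primordium length. Repeat without any nondividing petiole. The range occupied by both genes is their regional overlap.

Showing that a single cell contains both transcripts requires DIG and FITC probes hybridized together. After step 4, inactivate the first peroxidase, then use rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. A control without the anti-rabbit conjugate tests inactivation. Give DIG to the harder target, swap labels before accepting a negative, and examine at least a dozen primordia.

Evidence for missed domains is qualitative and limited to SPCH in one species, so no correction factor exists. Comparing the new maps with the purple specimens will show whether snapdragon is affected.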